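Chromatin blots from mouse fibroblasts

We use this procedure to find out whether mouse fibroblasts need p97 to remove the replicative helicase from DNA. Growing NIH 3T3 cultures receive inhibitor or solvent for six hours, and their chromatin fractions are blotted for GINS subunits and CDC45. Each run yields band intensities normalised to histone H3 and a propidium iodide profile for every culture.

Each band pools helicases from moving forks, stalled forks and finished forks awaiting removal. A normal DNA profile cannot exclude stalling, because slowing all phases equally preserves their shares. Inhibiting p97 appears to do this in human lines, so test your mouse cells at your dose.

1. Label sister cultures with 10 µM EdU for 25 minutes before dosing, and harvest one. This records where the S-phase cells started.
2. Wash, then add inhibitor or solvent, so that only the original cohort carries label.
3. Collect halfway, at six hours and once controls complete replication. Stain for EdU and DNA to locate the cohort.
4. Score undivided labelled cells as (mean DNA signal − G1 peak)/(G2 peak − G1 peak). Controls must move from roughly 0.5 towards 1, or the comparison is uninformative.
5. Compare the gains. A lagging cohort means that stronger bands may partly reflect unfinished replication.
6. Before attributing the bands to failed removal, check that LRR1 depletion causes retention with normal EdU incorporation, since it targets unloading more narrowly.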